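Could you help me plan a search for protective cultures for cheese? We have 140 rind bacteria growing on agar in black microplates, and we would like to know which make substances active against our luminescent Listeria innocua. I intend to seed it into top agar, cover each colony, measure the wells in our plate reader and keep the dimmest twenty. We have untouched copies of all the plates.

Suspend your Listeria in broth instead of top agar. In agar, a poorly diffusing antimicrobial can kill the cells above a colony while those at the edge keep shining. Your reader counts that edge, so you could discard an excellent producer.

As a starting recipe, adjust an exponential culture to 5 × 10^7 CFU/mL, dilute it a hundredfold in broth that supports its growth, and dispense 100 µL over each colony. Keep triplicate plates humid at 30°C, and measure after one day and again after two.

Drop the idea of keeping the dimmest twenty, because competition alone changes brightness unpredictably. Keep only isolates that bring the light down to no more than four standard deviations above the mean of reporter-free blanks.

The approach has had little validation across species, so first check that it separates known nonproducers from a known producer of a hydrophobic antibiotic active against Listeria. Check the agar pH under your hits too, since strong acidification can extinguish a reporter. Finally, recover candidates from your untouched plates and confirm them by inhibition zones or by testing extracts in broth.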